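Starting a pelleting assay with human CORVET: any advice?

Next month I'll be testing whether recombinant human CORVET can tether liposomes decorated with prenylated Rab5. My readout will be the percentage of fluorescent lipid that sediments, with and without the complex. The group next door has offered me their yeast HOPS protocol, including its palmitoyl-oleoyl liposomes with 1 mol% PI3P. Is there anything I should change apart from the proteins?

Pellet signal reflects the membrane as well as the protein. Yeast CORVET needs high PI3P and a suitable background, so HOPS lipids can hide its activity. That isn't established for human CORVET, but check for it.

First try the yeast CORVET mixture, in mol%: 10 PI3P; dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2; 18 soy PI; 8 ergosterol; and 1 each of dipalmitoyl CDP-diacylglycerol and fluorescent PE. Run your neighbours' liposomes alongside, giving each buffer-only and Rab5-free controls. Continue with whichever tethers best above both.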